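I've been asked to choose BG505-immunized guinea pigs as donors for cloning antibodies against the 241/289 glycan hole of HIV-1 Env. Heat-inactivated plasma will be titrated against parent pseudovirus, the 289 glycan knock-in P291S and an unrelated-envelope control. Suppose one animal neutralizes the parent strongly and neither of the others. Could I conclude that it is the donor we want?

Nonspecific inhibition is the obvious worry, but that would affect the unrelated control too. What bothers me is that a single substitution would be naming the target. Functions that share structure often fail together, and the intended one collects all the credit. In a horse virus's Rev protein, a mutation meant to prevent self-association also disrupts its nuclear localization, making self-association look more necessary for RNA export than it is.

Here the intended loss is hole recognition, and the extra loss would be recognition of the surface next door. P291S is known to block C3/V4 antibodies, though how often this misleads is unknown. Even complete escape could therefore send me cloning from the wrong animal.

Before choosing, I'll run separate 241, 289 and 465 knock-ins with C3/V4 mutants, including changes at 357–360 and removal of glycans 339 and 392. I'll flag titres below 50% of parent. C3-region loss with 339/392 dependence and an unaffected 241 knock-in would support C3/V4. I want loss at 241 with the C3/V4 mutants largely tolerated. Even then I'll confirm the cloned antibodies' footprints, because the 241 knock-in can also block fusion-peptide antibodies.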